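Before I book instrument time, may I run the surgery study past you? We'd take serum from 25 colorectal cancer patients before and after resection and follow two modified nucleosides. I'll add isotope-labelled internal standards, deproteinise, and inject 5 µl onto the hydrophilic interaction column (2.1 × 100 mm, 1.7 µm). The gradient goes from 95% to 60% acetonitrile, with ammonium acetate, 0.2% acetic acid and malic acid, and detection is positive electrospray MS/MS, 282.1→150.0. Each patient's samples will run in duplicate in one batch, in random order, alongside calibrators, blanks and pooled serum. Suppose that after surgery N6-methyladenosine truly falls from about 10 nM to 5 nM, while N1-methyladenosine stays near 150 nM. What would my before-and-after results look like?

If I imagine this study missing the fall despite good calibrators, blanks and pooled serum, my first suspect is N1-methyladenosine being counted as N6-methyladenosine. Both give 282.1→150.0, and the N1 isomer is 15 to 30 times more abundant. Complete overlap would turn a halving into roughly 160 versus 155 nM, assuming similar responses.

Would they overlap here, though? N1-methyladenosine is positively charged in this mobile phase and strongly retained on a hydrophilic interaction column. N6-methyladenosine is largely neutral and elutes much earlier. The small peak therefore comes well ahead of the large one and clear of its tail. Injecting each standard alone will establish which is which.

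Working further back, I reach something chromatography cannot fix: N1-methyladenosine can become the N6 isomer in the tube by Dimroth rearrangement. Converting 3% would add about 4.5 nM, giving 14.5 versus 9.5 nM, while the pooled serum still looked perfectly reproducible. But conversion on that scale needs alkali, heat or prolonged warm standing. Ordinary cold deproteinisation and an acidified mobile phase provide none of these, so with promptly frozen serum and a cooled autosampler I expect very little.

So I expect your results to show the real change: N6-methyladenosine falling from about 10 to about 5 nM, with paired after-to-before ratios scattered around 0.5, and a separate, later N1-methyladenosine peak steady near 150 nM. The labelled standards should correct for differences in recovery and ion suppression after surgery. I would book the time.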